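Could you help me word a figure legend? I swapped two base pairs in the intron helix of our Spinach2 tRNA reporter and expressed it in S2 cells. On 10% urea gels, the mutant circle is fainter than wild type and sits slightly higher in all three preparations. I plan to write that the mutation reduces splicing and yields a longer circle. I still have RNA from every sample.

That legend could announce mis-splicing that never happened. Urea does not always unfold small circles, so your swapped pairs could slow a product of normal length. For now, write "The mutant circle migrates more slowly, for an undetermined reason." Even "consistent with altered cleavage" goes too far.

Use your remaining RNA to read the junctions. Reverse transcribe both samples, amplify with outward-facing primers, sequence the products, and align them to their respective precursors. Look for exon bases gained or intron bases lost. If the junctions agree, say that you detected no change in splice sites, and suggest folding or base modification. Neither explanation is established, and a moved cut remains possible until you look.

Treat the faintness as a separate question. In each replicate lane, divide circle signal by the sum of circle and precursor signals, and check both against a loading control. Also stain in vitro transcripts of both precursors with aptamer dye and then a total RNA stain. Less fluorescence per unit of mutant RNA would confound your efficiency estimate.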